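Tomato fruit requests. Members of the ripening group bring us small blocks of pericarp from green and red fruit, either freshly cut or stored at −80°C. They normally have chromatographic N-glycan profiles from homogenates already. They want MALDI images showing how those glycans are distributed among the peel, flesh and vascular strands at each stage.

1. Immerse the blocks in 10% formalin for 24 hours, wash them and process into paraffin. This matters most, because unfixed frozen sections risk giving no glycans, probably from lost or inaccessible glycoproteins. Reserve separate tissue for metabolites, which the solvents remove.
2. Collect green and red sections, 7 µm thick, on a single indium tin oxide slide to limit batch effects.
3. Warm at 60°C for an hour, dewax and rehydrate, since wax blocks the enzyme.
4. Retrieve by steaming in citraconic buffer (about pH 3, 30 minutes), then desiccate immediately. A water rinse would remove acid needed for digestion.
5. Apply PNGase H+ by sprayer at about 100 U/mL, since it tolerates plant core fucose. Keep humid at 37°C for two hours, then spray CHCA and image positive ions.
6. Test one section before any batch, because the limited evidence concerns nodules and varies among labs. Look for xylosylated and fucosylated glycans on tissue only. If they are missing, review steps 1 and 4.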